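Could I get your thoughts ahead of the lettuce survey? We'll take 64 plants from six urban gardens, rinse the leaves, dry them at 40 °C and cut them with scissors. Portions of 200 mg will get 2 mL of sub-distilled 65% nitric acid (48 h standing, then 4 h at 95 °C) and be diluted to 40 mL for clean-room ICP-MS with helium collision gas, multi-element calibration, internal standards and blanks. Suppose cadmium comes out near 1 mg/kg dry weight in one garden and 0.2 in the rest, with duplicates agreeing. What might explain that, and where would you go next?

I make those solutions about 5 and 1 µg/L cadmium, both comfortably measurable. What differs between them and the standards? The digests contain residual carbon and salts, but after 200-fold dilution and internal standard correction, I'd expect errors of roughly 10–20% at most. Cadmium extracts readily in nitric acid and isn't volatile at 95 °C, so recovery differences won't approach fivefold either.

What wouldn't cancel between gardens? One might have more molybdenum, whose oxide overlaps cadmium-111, and duplicates would share that error. But with helium collision gas, mimicking an extra 0.8 mg/kg would take roughly hundreds of mg/kg of molybdenum, whereas lettuce usually holds a few at most. I find that unlikely, and the multi-element data can confirm it.

I'd therefore read this as real enrichment, most likely from cadmium-rich soil, perhaps through fill, ash, sludge or phosphate fertiliser, or from greater uptake due to acidity, chloride or cultivar. Next I'd collect paired plants and root-zone soils across the gardens, measuring total and extractable cadmium, pH, zinc and salinity, and ask about varieties, amendments, irrigation and site history. High total cadmium would send me looking for a source, while ordinary totals with low pH would suggest a liming trial.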